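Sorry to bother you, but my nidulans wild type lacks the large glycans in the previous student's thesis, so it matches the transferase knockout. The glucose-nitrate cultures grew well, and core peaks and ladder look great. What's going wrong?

My best bet is your glucose-nitrate medium. Wild-type A. fumigatus makes its large Och1-dependent glycans in Sabouraud broth but not detectably in minimal medium, where it looks like the knockout, probably because the transferase is poorly expressed. Your nidulans enzyme may behave similarly despite good growth, but that needs testing. Strong core peaks and a good ladder argue against a general labelling or instrument failure.

Check the thesis, and ideally the notebook, for the medium, harvest time and material analysed. If they used complete medium, another carbon source, or secreted protein where you used mycelium, copy that exactly. Harvest time matters too, because secreted glycosidases can trim glycans in older cultures.

The next possibility is a strain mix-up, and it's the quickest to exclude. Run PCR on the cultures you actually profiled, with one primer pair inside the deleted region and another across the deletion cassette junction. The wild type should give only the internal product. If it doesn't, go back to the original stock, streak to single colonies and genotype again.

Third, your preparation may be losing large glycans, which a ladder injected directly wouldn't reveal. Put the ladder through your whole cleanup and compare it with an untreated portion. If the longer oligomers drop, check the elution solvent and collect a second elution. Look at any solvent precipitation after release as well, since large glycans can come down with the protein. Any leftover protein from the previous student is an excellent control, because getting large glycans from it clears your method.

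For the next attempt, grow the verified wild type and knockout in both your medium and the thesis conditions. If the thesis medium is unclear or also minimal, include Sabouraud (40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, pH 5.6). Sample at about 24, 48 and 72 hours plus the thesis time point, and process everything together, with uninoculated broth to reveal glycans from the medium. If the large glycans still don't appear, check transferase expression by RT-qPCR and ask for the original traces and blanks, as those peaks could have been contaminating hexose oligomers. If transcript is low, express the gene from the constitutive gpdA promoter. Getting the glycans then means the enzyme works and your conditions probably don't induce it.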